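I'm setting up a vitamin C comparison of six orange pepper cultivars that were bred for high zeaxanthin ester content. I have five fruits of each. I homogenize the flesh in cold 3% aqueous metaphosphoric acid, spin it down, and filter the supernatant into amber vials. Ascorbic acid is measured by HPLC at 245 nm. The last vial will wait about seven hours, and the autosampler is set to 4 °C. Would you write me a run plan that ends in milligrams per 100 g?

The standard precaution is to keep waiting vials cold, and its weakness is that poorly soluble compounds can leave solution. That matters for concentrated organic extracts of very apolar esters such as zeaxanthin dipalmitate, which belong at 20 °C with an antioxidant. Your vials contain ascorbic acid in aqueous acid, where it is far below its solubility limit, and the pigment esters stay with the discarded solids. Oxidation is your main risk, so keep the 4 °C setting.

1. Weigh a representative portion of each fruit and homogenize it promptly in the cold acid. Record the fresh mass and make the homogenate up to a known volume.
2. Centrifuge cold, filter, and cap the amber vials. Keep them on ice until loading, since delays in the warm cost you ascorbic acid.
3. Prepare at least five fresh standards in the same acid, together with a blank. Dilute any extract above the top standard with that acid.
4. Pool a little of every extract as a control. Spike a separate portion of one fruit before extraction to check recovery.
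5. Run the blank and standards, then the thirty samples in random order. Inject the pooled control at the start, about hourly, and at the end.
6. Plot the control's area against time and compare it with your normal acceptance limits. If it declines, prepare smaller batches so that the vials wait less.
7. Read each concentration from the calibration line. Content in mg per 100 g equals concentration in mg/mL × extract volume in mL × dilution factor × 100 / fresh mass in g.
8. Report each cultivar's mean and standard deviation, treating fruits as the replicates.

Label the result as ascorbic acid. If you need total vitamin C, add a reduction step to include dehydroascorbic acid.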